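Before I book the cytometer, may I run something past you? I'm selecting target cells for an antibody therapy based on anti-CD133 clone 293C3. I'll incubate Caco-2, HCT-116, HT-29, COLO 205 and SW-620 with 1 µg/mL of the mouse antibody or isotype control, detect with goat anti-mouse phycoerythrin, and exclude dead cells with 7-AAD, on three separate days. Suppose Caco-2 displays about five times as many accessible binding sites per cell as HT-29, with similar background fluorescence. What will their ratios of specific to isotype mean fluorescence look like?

From the cell's side, the run consists of detachment, two antibody incubations and a wait in the queue. Harsh trypsinisation could clip surface protein, and secondary antibody could cluster CD133 and drive uptake if the cells warm up. To erase a fivefold gap, though, Caco-2 would have to lose about 80% of its signal while HT-29 lost none. That is unlikely with gentle detachment and cold staining, and 7-AAD removes the dead cells that bind antibody nonspecifically.

Each line may also fold or glycosylate CD133 differently, changing what a particular clone sees. That would matter if you wanted total protein, but your fivefold difference is already in accessible sites, and you are staining with the clone your therapy uses. Both lines should reach similar fractional occupancy at roughly 7 nM antibody with ordinary cell numbers.

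You should therefore see a clearly higher ratio for Caco-2 on all three days. Because the ratio includes background, it is the ratio minus one that should differ about fivefold. For example, if HT-29 gives 3, Caco-2 should give about 11, and if HT-29 gives 10, expect about 46. Go ahead and book the cytometer.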